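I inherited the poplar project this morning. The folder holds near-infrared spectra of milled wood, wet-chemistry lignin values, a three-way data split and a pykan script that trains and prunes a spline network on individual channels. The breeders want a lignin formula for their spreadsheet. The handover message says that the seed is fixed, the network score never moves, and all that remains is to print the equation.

That score only reassures me about training. Symbolic conversion could still swing from faithful to useless between identical runs, so I must save every formula immediately.

I'll budget about ten seeds, with six reruns each for the worst, my favourite and another, mixing same-process and fresh starts and checking that the networks match. Each conversion gets a full calibration pass first to refresh the cache, then about 200 joint refitting steps with no sparsity penalty.

To spot bad copies, I'll compare formula predictions e with network predictions n on validation wood, using fidelity = 1 − Σ(e − n)²/Σ(n − mean(n))². Anything under about 0.5 fails. That line is barely tested, so I'll watch lignin error and length as well.

Could I skip conversion? Individual channels make that attractive. I'll also cross-validate Chebyshev, power and Gaussian radial edges, which give formulas directly. I'll seed before initialising and scale to [−1, 1] on training ranges, clipping and flagging overshoots.

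I'll choose before testing. The breeders get coefficients, seed and test score, plus median, range and failures, with reruns and seeds summarised separately.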